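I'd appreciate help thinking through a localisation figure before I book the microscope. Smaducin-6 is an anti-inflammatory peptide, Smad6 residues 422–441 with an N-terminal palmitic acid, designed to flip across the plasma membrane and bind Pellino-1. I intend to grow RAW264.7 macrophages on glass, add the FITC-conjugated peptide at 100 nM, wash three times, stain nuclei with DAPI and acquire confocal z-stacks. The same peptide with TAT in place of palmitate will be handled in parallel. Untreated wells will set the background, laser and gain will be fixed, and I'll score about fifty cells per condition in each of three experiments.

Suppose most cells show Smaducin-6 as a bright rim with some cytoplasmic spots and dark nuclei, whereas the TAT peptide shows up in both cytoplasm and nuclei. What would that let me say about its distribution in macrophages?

A palmitoyl chain partitions into lipid bilayers, so a bright rim is what you would expect from this peptide. Macrophages also internalise their surface membrane rapidly, which makes endosomes a likely source of the spots. Confocal sections through the middle of the DAPI signal will separate the nuclear interior from fluorescence above and below it, and your untreated wells will show whether autofluorescent granules contribute.

The main thing I would weigh is whether the pattern could belong to the FITC label. Free fluorescein would mostly wash away and would not form a sharp rim. Your TAT peptide also carries the same dye and Smad6 sequence, yet distributes differently under identical handling. Its nuclear signal shows that your settings can detect labelled material there. If you fix the cells, some cationic TAT peptide may move into nuclei during fixation, but that would not account for the rim seen with Smaducin-6.

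Resolution sets the wording of the claim. A bilayer is roughly 5 nm thick and confocal resolution is around 200 nm, so the rim places the peptide at the cell boundary without identifying which leaflet it occupies. Flipping and Pellino-1 binding are separate questions that a distribution figure does not need to settle.

Show a mid-nuclear slice with an orthogonal view and a line profile, and report the proportion of cells with each pattern for each of the three experiments. About 150 cells per condition is ample for a consistent contrast this marked.

You could then say that, at 100 nM and the time examined, labelled Smaducin-6 localises predominantly to the plasma membrane of RAW264.7 macrophages, with some intracellular puncta and no detectable nuclear accumulation. The TAT version appears in both cytoplasm and nuclei, supporting the interpretation that palmitate directs the peptide to membranes.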